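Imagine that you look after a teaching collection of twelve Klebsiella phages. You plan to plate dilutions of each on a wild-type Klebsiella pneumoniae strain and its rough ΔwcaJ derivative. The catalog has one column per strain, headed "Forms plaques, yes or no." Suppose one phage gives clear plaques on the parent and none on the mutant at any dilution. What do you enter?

Now, the name ΔwcaJ may make some of you hesitate. In strain K7, that mutant gives no plaques with phage GH-K3, although it holds on to high-molecular-weight polysaccharide and soaks up most of the phage over an hour. Another mutant that looks just the same binds next to nothing. The picture varies from lab to lab, which is why anyone claiming capsule-independent binding should check their own system, with two capsule mutants, readings at 10 and 60 minutes, and a polysaccharide gel.

But read the column heading again. It asks whether plaques form, and you observe that directly on the plate. Perhaps the phage never attaches to the mutant. Perhaps it attaches very well and gets no further. Your entry is the same either way, and it makes no claim about a receptor. No adsorption curve or gel could change it.

So do the ordinary plaque assay, with healthy lawns and the parent as your positive control. Write "yes" under the wild type and "no" under ΔwcaJ, and move on to the next phage.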